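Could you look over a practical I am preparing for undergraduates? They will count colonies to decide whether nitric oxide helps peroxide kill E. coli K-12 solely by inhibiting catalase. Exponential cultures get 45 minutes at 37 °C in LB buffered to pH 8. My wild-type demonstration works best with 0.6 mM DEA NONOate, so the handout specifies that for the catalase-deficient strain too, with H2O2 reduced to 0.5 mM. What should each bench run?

Give the mutant 0.06 mM donor with 0.5 mM H2O2. Your 0.6 mM would probably convince the class, wrongly, that catalase is the only target. NO also sensitizes by stopping respiration, but that effect saturates early, and surplus NO protects enough to conceal it.

Across benches, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM peroxide. Have students calculate log10[S(both) / (S(donor) × S(H2O2))], where S is the surviving fraction. Negative values show sensitization, expected mainly at 0.06–0.15 mM. Rehearse in the classroom tubes, because gas loss changes exposure.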